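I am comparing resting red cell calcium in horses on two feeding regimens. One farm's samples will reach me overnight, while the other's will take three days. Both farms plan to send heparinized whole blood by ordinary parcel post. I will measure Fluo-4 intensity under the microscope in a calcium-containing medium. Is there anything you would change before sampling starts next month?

A quick comparison could blame diet for damage done in the post. Red cells left warm in heparin exhaust their fuel and let calcium in, so the slower parcels may read higher.

Have both farms fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the line, cool them straight away and ship at 4°C, protected from freezing. Keeping cells nourished and intact appears to outweigh temporary chelation and slowed pumps.

This comes from limited human work, with inconsistent results elsewhere. Confirm beforehand that each test horse's signal stays near its fresh value through 72 hours of simulated shipping.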